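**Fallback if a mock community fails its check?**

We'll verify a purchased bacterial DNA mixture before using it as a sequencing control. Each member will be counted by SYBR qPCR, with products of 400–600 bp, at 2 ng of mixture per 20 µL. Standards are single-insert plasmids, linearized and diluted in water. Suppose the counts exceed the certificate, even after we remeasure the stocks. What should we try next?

**Best answer**

Supercoiled standards are a well-known source of overcounts, but yours are cut.

You'd still be judging each component in company against a reference tested alone. Where company improves the response, the component seems more plentiful, and remeasuring the reference can't reveal that.

Here the whole community supplies 0.1 ng/µL of DNA, while diluted plasmid supplies almost nothing. Long targets can amplify less efficiently in nearly empty reactions, possibly because of losses to the plastic. Sluggish standards would raise your counts and could make you reject a good batch, even with passable calibration slopes.

Repeat with 0.05 ng/µL non-target DNA in each assay's complete master mix. A sequenced plasmid such as pUC19 is easy to check against all your primer pairs, and BSA isn't a proven substitute. Derive efficiencies from individual amplification curves in both the original and repeat runs. If this explains the excess, the standards should start lower, then match the mixture as the counts fall.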